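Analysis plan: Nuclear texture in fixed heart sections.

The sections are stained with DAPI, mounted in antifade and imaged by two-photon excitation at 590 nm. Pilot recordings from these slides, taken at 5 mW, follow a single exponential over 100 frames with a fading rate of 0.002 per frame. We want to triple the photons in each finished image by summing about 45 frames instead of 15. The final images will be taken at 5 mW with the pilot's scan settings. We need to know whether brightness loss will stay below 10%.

We will predict the loss directly from the pilot decay. Extra care is needed when a fading rate is carried from one laser power to another, because the prediction then depends on a bleaching exponent, and the customary value of 3 can greatly overstate the cost for DAPI. Here the pilot and final images share a power of 5 mW. The power ratio is 1, so every possible exponent gives the same answer, and no power series is needed.

The fraction lost after N frames is 1 − exp(−kN). With k equal to 0.002, 15 frames lose about 3.0% and 45 frames lose about 8.6%. Tripling the frames triples the bleaching dose, as one would ordinarily expect, and the result stays inside our limit. Both frame counts lie within the range covered by the pilot.

We will therefore acquire 45 frames on each fresh field, which yields about 2.9 times the photons because the later frames are slightly dimmer. We will log laser power and compare first and last frames as routine quality control.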